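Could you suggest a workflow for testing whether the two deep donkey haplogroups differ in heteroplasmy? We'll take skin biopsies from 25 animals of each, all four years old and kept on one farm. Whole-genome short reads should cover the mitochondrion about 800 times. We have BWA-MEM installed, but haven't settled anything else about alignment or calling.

Most people would ask about mutations accumulating with age, but your animals are all equally old.

I'd concentrate on the fact that two dissimilar groups must be read against some baseline, which could favour one. Anything that adds to a score and is commoner in one group can manufacture a difference. In finches, song playback provokes hopping, which switches on the very gene used to detect hearing responses, so movement regions can get labelled auditory.

Your equivalent of hopping would be mismatch to the reference. With the standard sequence alone, the more distant haplogroup would look more heteroplasmic, perhaps because losing genuine reads gives nuclear copies a bigger share.

Depth and strict filters don't prevent this inflation, so give each haplogroup its own reference. Assign animals using a first-pass coding-region tree, then pick a complete sequence near each root. Align everyone to both, with mapping quality above 30 and a 15% minor allele threshold, to see how much the choice matters. Base all exclusions and your final test on each donkey's own-haplogroup alignment.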